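A dot appears on a picture for one second, and you try to remember where. Your answer drifts toward certain regions. If the analyst decides beforehand that there are four attracting points, the fit will return four, merging and misplacing the real regions to oblige.

Or take plastic absorbing a pollutant, first in a rush and then slowly. Insist on one exponential starting from zero, and the rate constant grows to cover the rush, while the curve still looks convincing. Each analyst has settled part of the answer in advance, and the remainder has bent to suit.

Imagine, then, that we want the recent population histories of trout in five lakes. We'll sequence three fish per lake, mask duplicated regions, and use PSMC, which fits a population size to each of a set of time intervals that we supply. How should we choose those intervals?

Supplying intervals is like supplying the number of points or the form of the curve, and what can bend is population size. One recent value may shoot upward, and we'd announce a population explosion in that lake.

Our examples suggest loosening the model. What they can't tell you is that splitting PSMC's first interval also creates false peaks, probably by starving each estimate of events. Within one mammal species it helps some genomes and harms others. For trout that remains a suspicion, so let's test it.

Give every fish three otherwise identical runs: the unsplit `4+25*2+4+6`, then `2+2+25*2+4+6`, then `1+1+1+1+25*2+4+6`. Overlay them. A lone towering interval that is missing from any run is probably an artifact. Leave broad rises alone, and take for each fish the pattern that minimizes lone spikes, even if fish from one lake end up with different patterns.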